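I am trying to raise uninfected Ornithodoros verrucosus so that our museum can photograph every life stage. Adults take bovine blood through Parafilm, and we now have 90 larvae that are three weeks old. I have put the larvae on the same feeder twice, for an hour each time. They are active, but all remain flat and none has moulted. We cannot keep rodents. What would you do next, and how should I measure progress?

Run a small pilot in which the larvae spend the night directly in blood. They may simply be too small to attach through the film, in which case further membrane sessions are unlikely to help. Larvae of the related *O. tholozani* also feed poorly on membranes, yet survive immersion and engorge. That does not establish that yours will, so risk only three tubes at first.

1. Maintain the larvae in the dark at 25°C and 80% relative humidity. Use them 14–32 days after hatching, the range used for *O. tholozani*.
2. Obtain heparinized bovine blood collected within the past week, and confirm by PCR that it is negative for *Borrelia*.
3. Pipette 100 µL into each 1.5 mL conical microcentrifuge tube, and place five larvae in the liquid. Larger groups have not been validated.
4. Stand the tubes in a water bath at 35°C overnight. Write down the start and finish times, since the ideal exposure has not been determined.
5. Next morning, remove the blood and give the larvae three washes with phosphate-buffered saline. Dry them on tissue.
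6. Transfer each engorged larva to a separate tube with two holes in its lid, covered from inside with breathable tape. Put these back in the dark incubator to moult.
7. Offer any surviving unfed larvae another meal seven days later.

Divide both the number engorged and the number dead by the total immersed. Divide the number that moult by the number engorged. With *O. tholozani* you would expect to lose somewhat under a tenth of the larvae, so heavy losses are a reason to stop and reconsider.

Commit more larvae only when the pilot yields nymphs. Those can go back to Parafilm, five at a time over 1.5 mL of blood at 37°C for an hour. For the first nymphal stage, prick the film with a 23-gauge needle so that they can reach the blood.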